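Anyone fragmenting peptides in a mass spectrometer might suppose that a weak signal at the default collision energy means a poor target. However, peptides with more charges than basic residues can need only half that energy, probably because a spare proton eases breakage. In general, a default undersells whatever works best far from it.

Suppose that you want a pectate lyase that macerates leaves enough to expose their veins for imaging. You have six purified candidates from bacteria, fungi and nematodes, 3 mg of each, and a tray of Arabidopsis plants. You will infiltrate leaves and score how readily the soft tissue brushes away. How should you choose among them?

These candidates are diverse too, so no one condition can be assumed to show them all at their best.

- The peptides correspond to the lyases.
- Collision energy corresponds to buffer pH.
- A weak signal corresponds to a leaf that stays firm.
- An energy sweep corresponds to a pH profile.

A single buffer could therefore eliminate your most useful enzyme. The point to learn is that infiltration pH can decide whether a purified lyase macerates.

Sweep each candidate from pH 3.8 to 10, using 0.2% polygalacturonate with 0.1 mM calcium chloride and reading at 235 nm. Dialyze it into buffer at its peak, or the nearest pH it tolerates. Infiltrate at 0.3 to 0.5 mg/mL, keeping protein and calcium equal across candidates. Pair each with its own dialysate, because acid or alkali alone can injure leaves, and choose by softening beyond that control.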